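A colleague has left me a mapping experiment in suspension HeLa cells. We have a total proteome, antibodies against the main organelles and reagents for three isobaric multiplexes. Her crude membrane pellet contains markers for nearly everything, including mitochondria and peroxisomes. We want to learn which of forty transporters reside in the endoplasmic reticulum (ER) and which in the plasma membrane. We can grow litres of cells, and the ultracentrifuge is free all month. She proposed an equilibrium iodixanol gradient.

I should judge her proposal by the pair I need to resolve. A mixed pellet alone doesn't justify a gradient, because profiling requires only reproducibly different distributions. If I were after mitochondria versus peroxisomes, gentle lysis and finely stepped differential centrifugation could do better than 8–18% iodixanol, probably by exploiting size. Even that depends on the preparation, since mouse liver peroxisomes separate well to the dense side when pelleting precedes a heavier gradient.

My pair, though, is ER/plasma membrane. Along with peroxisome/ER and lysosome/mitochondrion, it is among the weakest for differential centrifugation. The gradient offers better overall resolution, and I can afford roughly four times the cells and three times the fractionation time. I'll follow her proposal.

1. I'll break the cells with a ball-bearing homogeniser in isotonic sucrose without detergent, then remove intact cells at 200 × g.
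2. I'll run the membranes to equilibrium in iodixanol and collect fractions from the whole gradient.
3. I'll blot a pilot for calnexin and the sodium-potassium ATPase. Direct evidence comparing the methods is limited and laboratories have mixed experience with iodixanol, so I need to see these distributions differ myself. If they don't, I'll adjust the density range.
4. I'll label each replicate's fractions within one multiplex and divide each protein's values by their total.
5. I'll look through the later principal components before deciding that any compartments coincide.
6. From the complete profiles, I'll calculate the mean Euclidean distance between ER and plasma membrane markers and divide it by the mean within each group in turn. I want both ratios comfortably above one, and I'll score the other pairs likewise.
7. I'll combine any unresolved classes, train the classifier and check cross-validated marker F1 scores. Transporters without a confident single location will stay unassigned.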